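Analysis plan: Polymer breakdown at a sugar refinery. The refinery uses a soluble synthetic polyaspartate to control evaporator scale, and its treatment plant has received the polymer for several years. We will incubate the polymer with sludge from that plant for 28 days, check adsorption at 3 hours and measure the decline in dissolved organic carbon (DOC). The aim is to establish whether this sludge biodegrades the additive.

The primary endpoint will be oxygen uptake, measured in the same bottles as DOC. DOC alone counts all carbon leaving solution, and the 3-hour check misses later losses. In urban sludge, a soluble sulfonated polyester can pass that check and exceed 70% removal with only about a third biodegraded. For polyaspartate in adapted industrial sludge, we will assume neither agreement nor a gap.

Duplicate sealed pressure-sensor bottles will have NaOH traps and headspace oxygen for the polymer plus 1–1.3 mg per mg solids. Blanks, a reference and toxicity controls will run alongside. Biodegradation will be calculated as 100 × (test uptake − blank uptake) / theoretical oxygen demand.

A valid run requires at least 60% reference degradation within 14 days, blanks at most 150 mg O₂/L, replicate relative standard deviation at most 20%, final pH 6.0–8.5, and passing leak and sulfite checks.

Where high DOC loss accompanies low uptake, we will confirm that oxygen was not limiting and report the excess as removal without demonstrated mineralization. We will declare a biodegradation pass for this sludge only when oxygen uptake reaches 60%.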